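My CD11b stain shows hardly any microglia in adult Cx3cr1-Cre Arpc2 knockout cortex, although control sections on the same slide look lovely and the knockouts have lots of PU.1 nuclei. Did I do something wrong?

Probably not. Good controls on the same slide show that the stain worked, and the PU.1 nuclei say that myeloid cells are still there. My best bet is that the knockout microglia have less CD11b, so it has stopped being a reliable way to find them.

These are the explanations I'd consider, in order:

- The cells may have downregulated CD11b. After developmental Arp2/3 loss, microglia can lose identity markers even as activation markers rise, leaving most without visible CD11b in sections. That fits if your Cre is constitutive, but is less certain after adult deletion. You would see IBA1-positive cell bodies, many with weak or absent CD11b, and should count with IBA1 and PU.1 instead.
- They may have lost their fine processes. Much of the normal CD11b pattern comes from that meshwork, so compact cells can look like an empty field at low power. Confocal stacks at 40x or 63x would show small cells with normally bright rims.
- The knockout brains may have been fixed differently. Sharing a slide doesn't control for that, and CD11b is sensitive to overfixation. Suspect this if the groups were collected separately or other membrane stains are also weak, and repeat with matched tissue fixed for about four to six hours, or fresh-frozen sections.

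The quickest test is to costain spare sections for CD11b, IBA1 and PU.1 in at least three animals per genotype, including Cre-only controls. Check that IBA1 labels the parenchymal PU.1 cells, then use it to outline cell bodies and measure CD11b at identical settings. Report the fraction positive, since some cells may stay bright. Include a knockout section without primary antibody, because lysosome-rich microglia can be quite autofluorescent. If your PU.1 and IBA1 antibodies are both rabbit, use a goat or guinea pig IBA1.

If IBA1 is weak too, try CD68 or CD45 around the PU.1 nuclei. P2RY12 and TMEM119 are informative about state, but their absence wouldn't prove that the cells are gone or replaced.

To confirm a real reduction, use Itgam RNAscope or flow with a broad CD45 gate. Look for separate CD11b-high and CD11b-low populations within the CD45-low band, though the proportions needn't match your sections because the assays differ in sensitivity. Be wary of CD11b beads for this line, as they could miss the very cells you want.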